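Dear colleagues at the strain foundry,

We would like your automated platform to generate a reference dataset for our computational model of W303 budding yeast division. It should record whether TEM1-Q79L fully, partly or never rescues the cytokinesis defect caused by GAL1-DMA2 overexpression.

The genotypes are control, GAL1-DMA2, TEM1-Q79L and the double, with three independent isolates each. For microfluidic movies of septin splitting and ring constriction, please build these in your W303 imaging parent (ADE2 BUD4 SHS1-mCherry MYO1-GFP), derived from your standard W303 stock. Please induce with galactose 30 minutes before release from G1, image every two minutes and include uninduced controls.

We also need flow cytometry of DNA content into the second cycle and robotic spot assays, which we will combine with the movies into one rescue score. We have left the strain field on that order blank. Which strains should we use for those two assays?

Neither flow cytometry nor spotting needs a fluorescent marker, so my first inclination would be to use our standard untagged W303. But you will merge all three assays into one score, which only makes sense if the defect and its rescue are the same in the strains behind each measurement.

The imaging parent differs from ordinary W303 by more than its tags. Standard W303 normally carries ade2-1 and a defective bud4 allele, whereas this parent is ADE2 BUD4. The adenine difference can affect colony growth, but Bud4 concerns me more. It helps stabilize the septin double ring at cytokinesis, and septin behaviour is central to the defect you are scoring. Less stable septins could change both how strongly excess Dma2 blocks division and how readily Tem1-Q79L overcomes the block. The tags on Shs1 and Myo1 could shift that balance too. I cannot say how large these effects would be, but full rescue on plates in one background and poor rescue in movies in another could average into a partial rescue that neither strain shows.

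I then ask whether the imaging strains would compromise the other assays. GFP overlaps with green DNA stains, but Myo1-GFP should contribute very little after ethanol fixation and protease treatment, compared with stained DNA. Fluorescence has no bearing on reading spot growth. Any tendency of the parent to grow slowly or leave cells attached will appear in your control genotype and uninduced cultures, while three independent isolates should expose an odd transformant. The imaging strains therefore belong in both assays. What they cannot tell us is whether repairing BUD4 has itself changed the answer. You want to label rescue as full, partial or absent in W303, and a protein that stabilizes septins could plausibly move it from one category to another. All twelve isolates would share that shift, so their agreement would give no warning.

Please order cytometry and spots on all four genotypes with both repaired BUD4 and the native bud4 allele, using three isolates of each. We should build the native set with the same tags and ADE2, which removes those as explanations for a difference.

Read each assay against the controls of its own background, and attach the movies only to the BUD4 results. A returning 1C peak reports completed division, whereas a spot reports proliferation over days, so record those separately from ring constriction. If both backgrounds agree, one conclusion about division and growth will serve. Otherwise, the dataset should state which steps are rescued with which allele.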